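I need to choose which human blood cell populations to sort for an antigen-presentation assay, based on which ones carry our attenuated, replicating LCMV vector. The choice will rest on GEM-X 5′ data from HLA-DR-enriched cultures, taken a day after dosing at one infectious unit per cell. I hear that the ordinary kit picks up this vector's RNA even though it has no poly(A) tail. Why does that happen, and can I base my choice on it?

How the kit captures it is unknown, but it does, typically in about a third of monocytes under your conditions. That is workable for choosing populations, even if custom primers might find more.

Add the four viral genes and transgene to your reference, since otherwise they go uncounted. Check mocks, plus empty droplets and lymphocytes from exposed cultures, for background. Then calculate each cell type's positive fraction per donor. A positive cell need not be productively infected, so read this as carriage. Keep the standard kit and sort the populations that consistently rank highest.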